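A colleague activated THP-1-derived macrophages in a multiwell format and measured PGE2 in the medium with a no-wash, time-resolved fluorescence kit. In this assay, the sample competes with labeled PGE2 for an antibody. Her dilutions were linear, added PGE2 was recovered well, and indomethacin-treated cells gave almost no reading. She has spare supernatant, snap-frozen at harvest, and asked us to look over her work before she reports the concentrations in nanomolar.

Have the spare supernatant quantified by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS) before reporting absolute values. PGE2 ELISAs can overread macrophage medium, probably by recognizing related cyclooxygenase products, and a fluorescence kit depends just as much on its antibody.

Her controls leave that possibility open. Related lipids can dilute linearly and leave spike recovery intact, and indomethacin suppresses them along with PGE2.

She should ask the facility to add 2.5 ng of PGE2-d4 per mL before extraction and to run medium blanks and known spikes. Authentic standards must show that the C18 column resolves PGE2 from PGD2, since their monitored mass transition is identical. The PGE2/PGE2-d4 area ratio, read against a standard curve and divided by the starting volume, gives ng/mL. Multiplying by 2.84 gives nanomolar.

Overreading is not a universal finding, so she should test her own kit by dividing its result by the LC-MS/MS result for each sample. Ratios near one would support it under these conditions. Meanwhile, her data show relative prostaglandin output.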